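Gene disruption screens in malaria parasites aim to identify genes the parasite cannot live without. A gene that resists disruption looks essential, but the procedure also fails for technical reasons. Where most genes are dispensable, those failures can outnumber the true requirements, so the failure rate should be measured on known dispensable genes.

Mutation calling in single nuclei can also overshoot. Reads of amplified transcripts can assign mutations to normal cells, possibly through chimeric molecules or barcode errors, and a second kind of sequencing is used to corroborate each molecule. In either case, a modest share of a large negative class contaminates a small positive one. Consider a worked case.

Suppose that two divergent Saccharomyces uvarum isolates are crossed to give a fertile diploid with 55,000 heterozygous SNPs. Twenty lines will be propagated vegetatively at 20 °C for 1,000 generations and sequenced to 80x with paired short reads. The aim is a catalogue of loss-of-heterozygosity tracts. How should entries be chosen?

Here the large negative class consists of markers that remain heterozygous. A missed allele, like a failed disruption, is an absence that looks like a finding. And just as a faulty construct fails in every dish, one alignment problem can affect several adjacent SNPs. An unfiltered catalogue might therefore exaggerate short gene conversions.

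In hybrid baker's yeast, tracts supported by fewer than ten SNPs, chiefly two or three, can be artifacts even at 70x with unique mapping and indel realignment. Diploid genotyping is probably at fault. For this species, ten is a starting value to be tested. Admit runs reaching ten before merging, and hold the others as candidates. For corroboration, sequence all four haploid spores of a tetrad from each of several lines. True tracts should show 4:0 segregation, and false ones 2:2 or occasionally 3:1. Sort the results by SNP count, and set the final threshold just above the largest count that still yields a contradiction.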